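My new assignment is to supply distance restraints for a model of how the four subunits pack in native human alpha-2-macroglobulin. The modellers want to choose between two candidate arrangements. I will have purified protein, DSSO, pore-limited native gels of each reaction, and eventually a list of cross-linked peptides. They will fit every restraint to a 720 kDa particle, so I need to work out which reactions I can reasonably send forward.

If I judged by the gel alone, I could wrongly tell the modellers that DSSO destroys their particle and leave them with no restraints. Treated native A2M partly runs as dimers on pore-limited gels, yet it elutes as a tetramer in size-exclusion chromatography (SEC). Since the model concerns the protein in solution, SEC should decide what I send.

First, I'll incubate 0.42 µM A2M with 420 µM DSSO for one hour at room temperature and quench with 50 mM Tris-HCl. A second aliquot will get solvent alone and otherwise identical handling.

Next, I'll run each over Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4. I must match their concentrations, so that a difference in dilution doesn't pass for an effect of the reagent.

Then comes the comparison that matters most. If both elute where the tetramer belongs, I'll collect the treated peak without its shoulders. If I see tailing or additional species, I'll take only the well-resolved intact fractions. Anything larger must stay out, since links between particles would mislead the fit. If only the treated tetramer is mostly lost, I'll try less DSSO, rejecting any batch that yields too little. If the control falls apart as well, I'll repair the preparation or column conditions before blaming the cross-linker.

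I should be careful about what I tell the modellers. The column shows that intact complex is recoverable. It doesn't explain the gel, and it could miss dimers that are scarce or exchange rapidly. Modified lysines might weaken an interface that then parts during electrophoresis, but that idea is untested and shouldn't be used to favour either arrangement. Nor has SEC been shown to improve the resulting data.

Finally, provided I recover enough tetramer, I'll digest it and derive the restraints from it, even if that same pool still shows a dimer band.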